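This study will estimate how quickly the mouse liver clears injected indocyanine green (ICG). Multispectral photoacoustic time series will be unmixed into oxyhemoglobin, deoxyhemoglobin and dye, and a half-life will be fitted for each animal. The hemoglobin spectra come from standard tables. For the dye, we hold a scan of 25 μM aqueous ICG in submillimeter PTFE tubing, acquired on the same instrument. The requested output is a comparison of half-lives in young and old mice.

The dye reference will be validated, starting with its cross-sectional image, before any animal data are unmixed. Aqueous ICG adsorbs to PTFE, where it appears to aggregate. The result is a bright rim, a peak displaced about 20 nm toward longer wavelengths, and bands of more similar height. These survive laser energy correction. A misshapen reference can trade signal between dye and hemoglobin and thereby bias the half-lives.

1. **Standards.** We will match copper sulfate and nickel sulfate to the dye's peak absorbance and measure all three in cuvettes. Copper sulfate at about 100 mM provides an optical density of 1 per centimeter at 810 nm.
2. **Acquisition.** These solutions and water will share one scan, in identical, comparably illuminated tubes.
3. **Inspection.** Images will be reviewed before segmentation. A rim unique to ICG will indicate adsorption. Rims on every absorber will prompt a review of bandwidth and reconstruction.
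4. **Extraction.** Regions will enclose the entire tube, because central pixels miss bound dye yet may contain blurred wall signal. Background subtraction will give the mean S(λ).
5. **Calibration.** We will compute P(λ) = S(λ) × A_copper(λ) / S_copper(λ), with A denoting absorbance. Nickel must reproduce its cuvette spectrum, as copper does so by definition. A mismatch confined to ICG will direct attention to the dye and container.
6. **Replacement.** A ringed, shifted reference will be rejected. We will try ICG in a serum-like medium, changing tube material if necessary. These remedies are unproven, so acceptance requires a filled disc and agreement with that solution's own cuvette curve. A peak at 800 nm is insufficient, because both albumin binding and wall adsorption produce one. No fixed shift will be applied, since its size is poorly established across conditions.
7. **Endpoint.** Using the accepted reference, we will unmix each frame, fit the declining liver signal to C(t) = C₀exp(−kt), and compare half-lives, ln(2)/k, between age groups.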